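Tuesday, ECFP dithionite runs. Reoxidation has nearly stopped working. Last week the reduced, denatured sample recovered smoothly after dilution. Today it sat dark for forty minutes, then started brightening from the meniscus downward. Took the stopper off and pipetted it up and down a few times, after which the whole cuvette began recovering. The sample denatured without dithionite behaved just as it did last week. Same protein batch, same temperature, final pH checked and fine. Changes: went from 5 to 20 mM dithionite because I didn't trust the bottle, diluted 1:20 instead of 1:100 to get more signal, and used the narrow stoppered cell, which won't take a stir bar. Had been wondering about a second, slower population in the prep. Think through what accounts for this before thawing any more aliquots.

Almost certainly I ran the cuvette out of oxygen. Last week, 5 mM diluted 1:100 left 0.05 mM dithionite. Today, 20 mM diluted 1:20 left 1 mM, twenty times more, against only about 0.25 mM oxygen in air-saturated buffer. At roughly one oxygen per dithionite, even a half-dead bottle would strip it all, and the narrow, stoppered, unstirred cell lets very little back in.

That explains the lag, the brightening from the meniscus and the rescue by pipetting. The normal no-dithionite control says folding is fine. A slower population would brighten throughout the cell, so today gives me no reason to invoke one.

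For the next run:

1. I'll go back to 5 mM and 1:100 in well-aerated buffer, using the stirred cell with headspace. Dithionite gets made just before use in degassed buffer.
2. For more signal, I'll raise the protein concentration in the reduction step or widen the emission slit. If I need 20 mM or the narrow cell, I'll remove the dithionite first on a spin desalting column in deoxygenated denaturant, then dilute immediately.
3. To confirm, I'll split one reduced aliquot and dilute it into buffer with and without extra dithionite to 1 mM. Only the spiked sample should stall, and aeration should rescue it.
4. If recovery is still odd, I'll check that halving the carryover leaves the rate unchanged, and try catalase, since dithionite oxidation can generate peroxide. Only a slow phase that survives those checks would make me reconsider a second population.

Before thawing anything, I can test the bottle and mock up both dilutions without protein. Dithionite absorbs at 315 nm, with 0.1 mM giving about 0.8 in a 1 cm path. That band should vanish quickly under last week's conditions and persist under today's.

Today's trace stays out of the rate fits, since it mostly measures oxygen delivery.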